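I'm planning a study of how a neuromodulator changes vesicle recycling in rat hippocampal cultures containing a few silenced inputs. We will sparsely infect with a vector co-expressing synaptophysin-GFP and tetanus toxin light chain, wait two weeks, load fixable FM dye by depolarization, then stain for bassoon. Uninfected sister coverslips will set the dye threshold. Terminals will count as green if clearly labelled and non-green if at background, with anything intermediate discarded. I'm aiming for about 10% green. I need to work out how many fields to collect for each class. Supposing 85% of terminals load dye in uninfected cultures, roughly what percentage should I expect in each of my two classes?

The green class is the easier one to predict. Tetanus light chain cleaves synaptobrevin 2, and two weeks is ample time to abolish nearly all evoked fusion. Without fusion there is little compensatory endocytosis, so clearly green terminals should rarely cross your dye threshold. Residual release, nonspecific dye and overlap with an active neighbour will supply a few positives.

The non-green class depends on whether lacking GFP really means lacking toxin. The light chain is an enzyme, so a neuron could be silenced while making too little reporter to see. How far apart are those two thresholds? A bouton needs many GFP molecules to rise above background, whereas a few enzyme molecules have two weeks to keep cleaving. Expression varies widely between neurons, so your 10% green may be only part of the silenced population.

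Discarding intermediates will not fix that, and neither will a stricter cutoff, because these terminals already sit at background. If there were one to three for every green terminal, non-green loading would fall to between about 75% and 55%. Those ratios are only illustrations.

I would expect close to zero loading in green terminals and provisionally budget for about 65% in non-green ones, with 85% as the ceiling. Before fixing field numbers, measure non-green loading on a pilot coverslip against its uninfected sister. Green terminals, being rare, will still need the most fields. For a toxin-free comparison of the neuromodulator's effect, use green terminals in sister cultures given a vector carrying only synaptophysin-GFP.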